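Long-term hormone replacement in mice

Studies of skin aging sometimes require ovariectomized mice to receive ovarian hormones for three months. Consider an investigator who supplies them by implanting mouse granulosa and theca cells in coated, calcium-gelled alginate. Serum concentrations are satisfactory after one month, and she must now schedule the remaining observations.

Schedule weekly estradiol assays through day 90, with progesterone and gonadotropins, rotating mice if blood volume requires it. Indirect checks are insufficient. In rats, estradiol can wane from roughly day 40-60 without disturbing progesterone, gonadotropin suppression, capsule integrity or viability. Outcomes differ between laboratories for unexplained reasons, and uncoated subcutaneous beads can sustain output, so establish the pattern in your own mice.

When estradiol alone wanes, consider gel changes, including calcification, before luteinization. Stain explants for mineral and compare matched strontium-gelled implants. That substitution may preserve secretion, but it rests on sparse rat evidence.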